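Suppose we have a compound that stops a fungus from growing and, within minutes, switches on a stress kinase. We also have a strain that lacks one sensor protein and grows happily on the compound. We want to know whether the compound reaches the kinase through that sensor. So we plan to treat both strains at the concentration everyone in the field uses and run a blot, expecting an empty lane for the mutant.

That lane may well contain a band. Far above the dose that stops growth, a drug can reach the pathway by another route, even in a resistant mutant. So first find the IC90, the concentration that cuts wild-type growth by 90%. Then give both strains vehicle and about 1, 10 and 100 times that amount. The mutant may stay flat at the lower doses yet respond partly at the highest, although the boundary varies with the system. Judge dependence at the lowest doses that clearly activate wild type, and report that range.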